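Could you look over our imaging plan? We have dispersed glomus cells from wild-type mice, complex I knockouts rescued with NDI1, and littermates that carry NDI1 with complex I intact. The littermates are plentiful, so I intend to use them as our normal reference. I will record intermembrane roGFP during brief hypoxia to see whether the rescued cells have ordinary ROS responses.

Use matrix-targeted roGFP, and make wild type without NDI1 your reference. NDI1 faces the matrix and can reverse the usual hypoxic ROS decline there, even when complex I is intact. Your littermates would share that change, while all three groups could look ordinary in the intermembrane space.

For each cell, calculate background-subtracted F400/F484, subtract baseline from the hypoxic value, and confirm recovery. Expect negative changes in wild type and positive changes in both NDI1 groups, indicating altered ROS compartmentalization. This expectation rests on little evidence, so pilot all three groups first.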